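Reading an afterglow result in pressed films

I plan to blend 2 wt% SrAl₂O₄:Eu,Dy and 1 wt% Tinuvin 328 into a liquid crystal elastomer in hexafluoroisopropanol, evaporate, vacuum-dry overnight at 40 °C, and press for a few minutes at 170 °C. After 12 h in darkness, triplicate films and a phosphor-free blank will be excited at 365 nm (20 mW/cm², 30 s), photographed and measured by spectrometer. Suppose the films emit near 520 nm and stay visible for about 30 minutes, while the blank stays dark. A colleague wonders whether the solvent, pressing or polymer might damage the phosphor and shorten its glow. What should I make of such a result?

The straightforward reading is that the phosphor survived processing and gives the films a working afterglow. Emission near 520 nm is characteristic of Eu²⁺ in strontium aluminate, and persistence for half an hour shows that the traps which store the energy are still functioning. The dark blank rules out the polymer as the source, while 12 hours in darkness ensures that you are seeing essentially the response to your defined excitation.

For your colleague's concern to overturn that, some step would have to break down the host lattice or oxidise much of the europium. Pressing will not do so. This ceramic is made at well over 1,000 °C, and oxidation in air needs temperatures hundreds of degrees above your few minutes at 170 °C. Its real weakness is hydrolysis on prolonged contact with water or attack by acid. Hexafluoroisopropanol is only weakly acidic, the contact is limited, and you remove it under vacuum, so any attack should be largely confined to grain surfaces. The polymer has little means of quenching centres buried inside micron-sized crystals, and embedding tends to protect them from moisture. Above all, serious damage would leave a feeble, short-lived or spectrally altered glow, and your result shows none of these.

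Nor is 30 minutes suspicious beside the hours quoted for bulk powder. Visible duration depends on how much phosphor is present, how fully it is charged and how sensitive the observer is. You have a 2 wt% film, charged for 30 seconds, with a UV absorber taking some of the excitation, so a shorter visible glow is expected from intact particles.

The straightforward reading holds. You can report that the phosphor remains functional through blending and pressing, and that the films give its characteristic green afterglow, visible for about 30 minutes under your stated charging conditions.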